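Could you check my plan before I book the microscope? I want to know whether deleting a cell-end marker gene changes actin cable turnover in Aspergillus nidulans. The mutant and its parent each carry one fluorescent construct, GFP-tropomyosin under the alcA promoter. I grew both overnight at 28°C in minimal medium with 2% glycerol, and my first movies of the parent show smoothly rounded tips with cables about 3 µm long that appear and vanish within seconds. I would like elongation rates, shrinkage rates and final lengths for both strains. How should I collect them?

Your medium is suitable, so go ahead with 2% glycerol.

Glycerol causes trouble when alcA drives Lifeact. Even derepressed expression supplies enough of that peptide to stabilize cables and slow their elongation about sixfold, which is why such strains need the lower expression given by 2% threonine plus 0.01% glucose. Your only marker is GFP-tropomyosin, for which glycerol gives roughly native expression. The mixture would leave you without clear cables, and threonine alone would cut elongation by about half.

1. Inoculate imaging chambers with equal numbers of spores in equal volumes of your glycerol medium. Grow both strains overnight at 28°C for the same time.
2. Image them in that medium at the same temperature, using identical illumination and alternating between strains.
3. Choose growing tips and take a frame every 100–200 ms for 30–60 s.
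4. Trace only cables that stay in focus, because an end leaving the focal plane can look like shrinkage.
5. Split each trace into growing and shrinking phases. For each phase, divide the change in length by the elapsed time.
6. Record each cable's length just before it starts to disassemble.
7. Check that the parent gives cables about 2–5 µm long, with rates of roughly 0.4–0.6 µm/s in both directions. Your first movies already fit the expected length. Do not reject mutant cables for falling outside these ranges, since that could be the phenotype.
8. Repeat with independent cultures on several days. Average the cables within each hypha and the hyphae within each culture, then compare strains using the culture values.

Report the difference between mutant and parent for each of the three measurements, with its confidence interval, and state the marker and carbon source.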